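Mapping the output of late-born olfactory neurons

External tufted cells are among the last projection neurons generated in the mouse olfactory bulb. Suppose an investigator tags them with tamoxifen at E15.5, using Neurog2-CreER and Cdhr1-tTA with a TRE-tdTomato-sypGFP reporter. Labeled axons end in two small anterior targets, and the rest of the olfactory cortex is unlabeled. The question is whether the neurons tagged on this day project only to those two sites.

The usual first move is to measure fluorescence in the empty regions across additional animals. This establishes that the picture is repeatable, but a reporter's blind spots are repeatable too. This reporter shows external tufted cells brightly and main bulb mitral axons hardly at all, so any tagged mitral cells could project widely without being noticed.

A sound test begins by asking whether the missing axons can be seen. Induce at E12.5, when mitral cells are tagged most heavily, and confirm recombination with a nuclear reporter such as Tau-mGFP-nLacZ. A tracer that misses mitral axons then cannot exclude them at E15.5.

Next, repeat the E15.5 induction using ROSA26-TRE-mGFP, which does display mitral axons, with identical drivers and dose. Accept additional projections if they lead back to labeled bulb neurons and do not arise from cells within the target. Trust a restriction that both reporters share.

The late tufted pattern does survive a change of reporter, whereas the apparent accessory-only pattern after early induction does not. With the tdomato reporter alone, the two look equally convincing.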